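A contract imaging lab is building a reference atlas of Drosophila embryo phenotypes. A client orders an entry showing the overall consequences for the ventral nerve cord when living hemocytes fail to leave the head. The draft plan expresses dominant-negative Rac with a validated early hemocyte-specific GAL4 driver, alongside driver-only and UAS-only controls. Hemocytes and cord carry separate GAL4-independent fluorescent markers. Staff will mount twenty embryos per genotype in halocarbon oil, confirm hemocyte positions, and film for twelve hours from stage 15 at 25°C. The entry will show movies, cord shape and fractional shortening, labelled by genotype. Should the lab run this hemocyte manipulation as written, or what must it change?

We would be using dominant-negative Rac for the job it suits best, which is stopping cells that need Rac-driven protrusions to crawl. Embryonic hemocytes arise in the head and disperse by active migration, so the block should hold them there provided it starts early enough. Our driver is validated as early and specific, and staff will confirm positions before filming. We also need the cells alive, and inhibiting Rac generally allows that, whereas removing the receptor Pvr would compromise survival as well as migration.

We should ask whether Rac's other roles spoil the interpretation. It contributes to engulfment, and stranded hemocytes will also fail to deliver matrix locally and clear corpses along the cord. If the client wanted to know which activity drives shortening, we could not separate them. But the order is for overall consequences, and losing those local services is part of what happens when hemocytes stay in the head. Labelling by genotype keeps the entry accurate about how we produced that state. Direct inhibition of Rac in neurons or glia would be a real confound, but the driver's specificity addresses it, and the UAS-only control covers leaky expression.

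Then we have the imaging to consider. Stage 15 comes after normal dispersal along the cord, so retention should be obvious, while most condensation still lies ahead. Twelve hours at 25°C takes us to around hatching. Late muscle movements will blur some frames, but shape and fractional shortening are coarse enough to tolerate that. Halocarbon oil permits gas exchange, and both controls share the mounting and illumination. Because the markers are independent of GAL4, we can see both tissues in all three genotypes, and twenty embryos each is ample for a descriptive entry.

We should run the manipulation as written. We can be confident that it fits the phenotype the client ordered.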